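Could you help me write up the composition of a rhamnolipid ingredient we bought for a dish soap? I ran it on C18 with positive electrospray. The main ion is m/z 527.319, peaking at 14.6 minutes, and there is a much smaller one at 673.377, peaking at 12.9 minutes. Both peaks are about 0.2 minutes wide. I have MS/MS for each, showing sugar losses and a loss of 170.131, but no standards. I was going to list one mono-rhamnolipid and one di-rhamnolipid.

Dismissing the small ion as an artifact would remove a real ingredient from your report. That suspicion is appropriate when a weak di-rhamnolipid signal shares the apex and shape of its mono-rhamnolipid, because electrospray can apparently attach rhamnose as well as remove it. Your heavier compound arrives 1.7 minutes earlier, many peak widths away. Mono-rhamnolipid still on the column cannot have produced it, and the order is the expected one for C18.

Go ahead as you intended.

1. Save the overlaid traces to document the two peaks.
2. Assign the earlier peak as sodiated Rha-Rha-C10-C10, calculated m/z 673.3770, and the later as sodiated Rha-C10-C10, calculated m/z 527.3191.
3. Cite the 170.131 Da loss for the terminal saturated C10 unit in each. The remaining mass gives the second C10.
4. Integrate each compound at its own retention time, remembering that area ratios need calibration to become mass ratios.
5. List both, marked putative because you have neither standards nor NMR.

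You do not need dilution or cone voltage experiments to count these as two compounds.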